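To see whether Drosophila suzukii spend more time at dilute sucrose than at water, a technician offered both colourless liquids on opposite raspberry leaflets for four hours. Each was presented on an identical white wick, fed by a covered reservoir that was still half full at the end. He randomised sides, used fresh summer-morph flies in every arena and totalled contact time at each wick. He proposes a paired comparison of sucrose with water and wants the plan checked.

Calculate sucrose contact time minus water contact time within each arena, as he intends. The arena is the replicate, because repeated contacts by flies sharing a box are not independent. He should plot those differences, use a paired t-test if they are roughly normal or a paired permutation test otherwise, and report the mean with a confidence interval.

Water makes a poor baseline when a bare drop is compared with a lasting gel or paste. Flies may then favour the bait simply as a moist object, and a plain agar blank is needed to allow for that. Here, both liquids came on identical wicks that were supplied throughout. The two sides match in shape, appearance, moisture and persistence, and water is exactly the test solution without its sugar. It is the right control, and agar arenas are unnecessary.

The analysis can go ahead unchanged. Longer contact at the sucrose wick would support arrestment by the sugar under these conditions, though it would not show attraction from a distance.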